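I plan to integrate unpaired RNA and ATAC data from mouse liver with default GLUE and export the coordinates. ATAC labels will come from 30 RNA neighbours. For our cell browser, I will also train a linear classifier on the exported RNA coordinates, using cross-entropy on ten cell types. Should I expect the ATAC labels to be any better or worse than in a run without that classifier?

A classifier taught on just one half of a joint embedding is worth tracing through the pipeline. If its errors feed back into the encoder, it can rearrange the space, probably around distinctions that the other half doesn't share. In GLUE, such joint training on RNA labels tends to lower ATAC accuracy, even for types found in both datasets.

That requires the label loss to move the coordinates. Yours are exported before the classifier sees them, so every ATAC cell keeps the same neighbours and the same vote. For a given embedding, expect identical labels with or without the classifier. You already have unsupervised integration followed by nearest-neighbour transfer, so go ahead and train the browser's classifier as planned.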